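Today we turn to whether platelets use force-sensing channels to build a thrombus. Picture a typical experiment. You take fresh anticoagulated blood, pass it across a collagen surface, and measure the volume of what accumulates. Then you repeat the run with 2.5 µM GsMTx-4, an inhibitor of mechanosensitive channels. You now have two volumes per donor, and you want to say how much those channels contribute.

Block P2X1 on both sides of your comparison before you interpret anything. That means running 1 µM NF449 alone, which we'll call N, against NF449 plus GsMTx-4, which we'll call NG. Keep your original two conditions alongside them, with the same donor and solvent.

Why go to the trouble? Because your inhibitor also takes about 40% off the calcium signal through P2X1, a channel opened by ATP. Enzymes in blood clear nucleotides and keep that channel responsive, and losing it entirely costs something like a third of thrombus volume. That size is only loosely established, so check it with your own NF449 arm. Against vehicle alone, you risk counting lost ATP signalling as force sensing.

Now write down 100 × (1 − NG/N). That's the percentage GsMTx-4 removes once P2X1 is out of action. Beside it, write 100 × (N − NG)/C, where C is vehicle. That's the same loss relative to untreated blood. Give both, name their denominators, and call what you've measured the P2X1-independent, GsMTx-4-sensitive component.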